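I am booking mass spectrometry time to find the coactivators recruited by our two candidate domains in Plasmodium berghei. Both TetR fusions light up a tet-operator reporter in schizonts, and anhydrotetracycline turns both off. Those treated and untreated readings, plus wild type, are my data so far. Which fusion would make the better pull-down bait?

Your readings cannot yet show that either domain activates anything. TetR itself can drive such reporters in P. berghei, and the drug removes that signal too, so you could be hunting partners for an inactive bait.

Before booking, measure both fusions beside a comparably expressed TetR-only line, all integrated once at the same locus with identical promoters and reporter. Subtract wild-type fluorescence from each untreated schizont mean, then divide each fusion's value by the TetR-only value. Choose a bait that significantly exceeds the control over independent experiments. If neither does, screen more domains first.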